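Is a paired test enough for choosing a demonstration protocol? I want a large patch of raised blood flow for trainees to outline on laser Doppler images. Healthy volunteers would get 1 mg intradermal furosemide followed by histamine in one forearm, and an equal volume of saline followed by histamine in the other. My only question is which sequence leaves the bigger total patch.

**Best answer:** The word that matters in your question is "total". You are choosing between two complete procedures, and your choice doesn't depend on which injection supplies which part of the patch.

It would be different if you wanted to say that furosemide makes skin more responsive to histamine. Injected by itself into healthy forearm skin, 1 mg raises blood flow over approximately double the area that saline does, without itching or a visible wheal. Because reports from different labs are mixed, anyone making that claim needs local scans of furosemide and saline with no histamine.

For your demonstration, any area contributed by furosemide is a legitimate part of what the trainees will outline. That holds however the extra flow comes about, so you need no additional sites.

Randomise which arm gets which sequence, scan both at the same interval after histamine, and define the patch boundary consistently. Then run your paired test on the areas and choose the sequence that gives the larger patch.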